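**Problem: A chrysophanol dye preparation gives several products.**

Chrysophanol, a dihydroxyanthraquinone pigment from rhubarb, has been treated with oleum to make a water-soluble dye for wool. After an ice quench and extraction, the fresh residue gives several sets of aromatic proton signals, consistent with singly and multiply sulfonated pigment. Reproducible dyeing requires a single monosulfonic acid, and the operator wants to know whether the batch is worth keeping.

The hydroxyl groups on the rings are the telling detail, because they can make sulfonation easy to reverse after the quench. In the close relative emodin, di- and trisulfonated products collapse to one monosulfonic acid in roughly three hours without heat, and no disulfonated isomer persists. Rejecting or fractionating this batch on its first spectrum could therefore waste usable dye.

**Action:** Stir the entire residue in acetonitrile/hexane at room temperature. Avoid neutralizing or rigorously drying it beforehand, since leftover acid and water may drive the change. Record spectra at one and three hours, covering both liquid layers and any solid. Divide each compound's resolved integral by its proton count, then by the sum of those quotients, to obtain its mole fraction. Confirm against an internal standard that the monosulfonic acid increases. Purify when the multiply sulfonated species have gone, or sooner if free chrysophanol starts accumulating.

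**Limit:** This behavior is established only for emodin, so let your own time course set the endpoint. If nothing changes, separate the mixture conventionally.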